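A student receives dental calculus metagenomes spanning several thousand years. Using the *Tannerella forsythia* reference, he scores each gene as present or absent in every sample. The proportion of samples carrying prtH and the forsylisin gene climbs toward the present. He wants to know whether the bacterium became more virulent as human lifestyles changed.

**1. How could this curve arise without any gene being gained?**

His samples may contain two species. *Candidatus* Tannerella abscondita lacks both genes, and its reads map to *T. forsythia*. If it dominates more of the older samples, the pooled frequency rises even though neither species changes.

**2. What must he establish first, and how?**

He must establish which species each sample holds. He should assemble and bin samples one by one, keeping genomes at least half complete with contamination under 10%. He then clusters them at 95% average nucleotide identity with old and recent genomes from throughout the genus, and confirms the clusters with marker gene trees. Only afterward should he choose references and count SNPs or genes.

**3. Which result would answer his question?**

He should redraw the curve for each species, checking absences against reads and allowing for dropout of AT-rich genes. Flat curves would mean that species sampling produced the trend. A rise within confirmed *T. forsythia* would merit investigation, though gene content alone cannot measure virulence.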